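Whatever is wrong with a workhorse strain tends to be charged to the experiment.

In epilepsy research, Vgat-FlpO mice allow inhibitory neurons to be destroyed selectively. Operated carriers can seize with those neurons left alone, perhaps owing to the engineered insertion, so comparison with noncarriers makes cell loss look too harmful.

In fly genetics, an inbred parental line may lose many embryos at the very start of development. A mutant whose embryos fail later then seems no different in hatching. Both backgrounds distort the defect being measured.

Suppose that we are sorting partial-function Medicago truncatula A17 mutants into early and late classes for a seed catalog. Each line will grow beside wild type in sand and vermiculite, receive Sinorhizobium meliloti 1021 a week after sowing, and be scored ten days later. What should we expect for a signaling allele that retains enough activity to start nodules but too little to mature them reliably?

The workhorse here is the inoculum, which suits A17 only moderately. It may worsen the phenotype, as the mouse line does, and obscure a late defect, as the fly line does. The mutant could show only primordia and be cataloged as early. Unlike those backgrounds, 1021 can leave control timing normal, so the mutant itself must be retested. The effect is unexplained and has been little explored across alleles.

Because a weak allele's apparent stage can depend on its partner, classify lines as follows.

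1. Give mutant and wild type either 1021 or highly compatible S. medicae WSM419, in parallel and at equal density.
2. Record primordia, white nodules and pink nodules at about 4, 10 and 18 days.
3. Compare each line with wild type given the same strain.
4. Base the class on defects common to both strains, and list the others with the strain's name.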